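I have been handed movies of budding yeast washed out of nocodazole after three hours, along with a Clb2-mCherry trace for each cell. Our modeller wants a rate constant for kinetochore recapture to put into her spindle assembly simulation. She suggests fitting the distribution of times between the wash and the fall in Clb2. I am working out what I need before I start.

Those times tell me when APC/C switched on, which can precede the last attachment. Slippage stays common after washout, which may even encourage it as unattached kinetochores dwindle. More than half of the fully degrading cells could be slipping, making recapture look too fast.

I need movies that include Mad2-GFP from G1. Wherever Mad2 localization at degradation onset exceeds 1.1 times the G1 maximum, I will score slippage and treat attachment as unfinished. That also checks the proportion, which is known for only one protocol. Meanwhile, I can supply only APC/C activation times.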